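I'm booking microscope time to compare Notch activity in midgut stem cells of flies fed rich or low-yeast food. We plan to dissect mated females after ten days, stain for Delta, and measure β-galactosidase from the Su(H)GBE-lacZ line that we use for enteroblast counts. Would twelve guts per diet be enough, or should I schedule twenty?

Before choosing a number, notice that you are borrowing a tool proven on one cell type to measure another. If the new target falls short of the tool's threshold, it reads as empty however often you sample it. Neuroscientists meet this when a labelling vector, diluted to suit the hippocampus, leaves infected cerebellar cells dark, probably because those cells need more copies to switch the label on.

Your reporter suits enteroblasts, but leaves the low Notch activity of stem cells at background. Twelve guts or twenty would mostly compare noise with noise, and you could dismiss a real effect of diet. Longer exposures are unlikely to help.

Spend the first booking on E(spl)mβ-lacZ, which shows dim stem cells as well as much brighter enteroblasts. Include reporter-free flies, and flies with adult-restricted Notch RNAi induced at 29°C for up to a week, beside temperature-matched controls. Measure small Delta-positive cells inside shrunken three-dimensional masks to limit spillover. Once you have confirmed that knockdown abolishes their signal, use the gut-to-gut variation in background-corrected mβ intensity to calculate how many flies each diet needs.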